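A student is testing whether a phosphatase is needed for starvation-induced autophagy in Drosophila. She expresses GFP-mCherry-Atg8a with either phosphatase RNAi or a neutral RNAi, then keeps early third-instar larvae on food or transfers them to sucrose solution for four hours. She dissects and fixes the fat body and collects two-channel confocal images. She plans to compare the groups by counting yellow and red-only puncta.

**Question 1. When can counting puncta with this reporter mislead, and does that apply here?**

It can mislead in garland nephrocytes, which appear to break the reporter down so rapidly that they show neither large scorable vesicles nor reliable mCherry. There, one measures whole-cell GFP against controls and interprets dimming as more autophagy. Findings vary among laboratories, so anyone using that readout should test its direction with known induction and blockade.

This student dissected fat body, where autophagy produces large, distinct reporter-positive vesicles. Her plan is appropriate.

**Question 2. How should she carry out the scoring?**

1. She keeps larval age, driver, temperature and UAS transgene number matched, and adds Atg5 RNAi as a blocked control.
2. She images all groups with identical, unsaturated settings at a comparable depth.
3. With the filenames blinded, she outlines cells and applies fixed intensity and size thresholds for each channel.
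4. She classifies puncta containing both colors as autophagosomes or other unacidified structures. She classifies red-only puncta as autolysosomes, because GFP fluorescence is lost in lysosomes while mCherry persists.
5. For each class, she calculates puncta density = number of puncta / cell area.
6. She averages cells within each larva and uses larvae as replicates to test whether the starvation response differs between genotypes.

**Question 3. How should she interpret the counts?**

She first checks that starvation increases red-only puncta in the neutral control and that Atg5 RNAi suppresses this increase. If phosphatase knockdown reduces both classes in starved animals, it probably impairs autophagosome formation. If yellow puncta accumulate while red-only puncta decline, it probably impairs lysosomal fusion or acidification. A normal response gives no evidence that the phosphatase is required, although she should verify the knockdown before concluding that it is dispensable.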